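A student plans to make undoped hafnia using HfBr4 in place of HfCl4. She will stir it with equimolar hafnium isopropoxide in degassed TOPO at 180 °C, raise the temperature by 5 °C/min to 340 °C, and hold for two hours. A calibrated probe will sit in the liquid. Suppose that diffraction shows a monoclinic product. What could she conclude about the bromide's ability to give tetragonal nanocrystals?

Model answer: An inaccurate temperature reading is the obvious concern, but the calibrated, immersed probe disposes of it.

More important is the slow approach to the final temperature with everything already in the flask. Crystals need not wait for a programme to finish. If they appear early, conditions that were only meant to be passed through can select their form, and the experiment says little about what would have formed at the end point.

With the chloride, this very schedule produces monoclinic rods, probably because nucleation starts between 200 and 340 °C, where growth favours one axis. The bromide may do likewise, though that is only a suspicion. She could conclude that it gives monoclinic hafnia under this programme. To call it incapable of giving the tetragonal phase would risk discarding a useful precursor.

For the chloride, the way to tetragonal dots is to drop the premixed solids into TOPO already at 340–390 °C, with the higher temperature giving slightly smaller dots. She should test the bromide accordingly, heating 10 g of TOPO alone to 340 °C and adding a dry mixture of 2 mmol of each precursor at once, under argon, with strong stirring, a shield and hood venting. A chloride batch serves as the positive control. If the ramp was responsible, diffraction should show tetragonal material from the bromide too.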